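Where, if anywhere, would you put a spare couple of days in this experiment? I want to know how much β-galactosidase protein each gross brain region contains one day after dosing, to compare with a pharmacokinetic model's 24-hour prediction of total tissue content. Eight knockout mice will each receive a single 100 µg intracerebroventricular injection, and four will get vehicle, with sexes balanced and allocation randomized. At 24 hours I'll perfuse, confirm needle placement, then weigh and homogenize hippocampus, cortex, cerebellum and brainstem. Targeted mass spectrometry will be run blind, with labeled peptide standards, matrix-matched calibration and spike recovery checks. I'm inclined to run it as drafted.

The model predicts total tissue content, so the question is whether any unevenness in the brain could make the measurement represent something else.

Protein delivered into a ventricle will be concentrated near ventricular and pial surfaces, and may favor the injected side. That would matter for a small punch or a single hemisphere standing in for a region. Here the gross regions are themselves weighed and homogenized, which sums over those gradients at the scale of interest.

The enzyme also varies in location and form. At 24 hours, some may be lysosomal, some extracellular and some inactive. These pools would need separating to support a claim about cellular uptake or correction of storage, but all belong in total content. Peptide measurement does not depend on activity, so neither imaging nor an enzyme assay would improve this comparison. Perfusion removes most of the blood-borne contribution.

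The source of the signal could be ambiguous if endogenous protein shared the measured peptides. Knockout animals largely remove that possibility, and the vehicle group would expose any residual product or interference. Tissue composition differs too, with myelin-rich brainstem potentially extracting and ionizing differently from cortex, but labeled standards, matrix-matched calibration and spike recovery already address this.

Finally, animals will differ in delivery and clearance. Placement confirmation identifies missed injections, while balanced sexes and randomization limit systematic bias. Eight dosed mice should give a useful mean and spread for each region. One time point cannot establish a clearance rate, but the prediction being tested concerns only that time point.

None of these differences leaves a gap that two more days would usefully close. Run the experiment as drafted.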